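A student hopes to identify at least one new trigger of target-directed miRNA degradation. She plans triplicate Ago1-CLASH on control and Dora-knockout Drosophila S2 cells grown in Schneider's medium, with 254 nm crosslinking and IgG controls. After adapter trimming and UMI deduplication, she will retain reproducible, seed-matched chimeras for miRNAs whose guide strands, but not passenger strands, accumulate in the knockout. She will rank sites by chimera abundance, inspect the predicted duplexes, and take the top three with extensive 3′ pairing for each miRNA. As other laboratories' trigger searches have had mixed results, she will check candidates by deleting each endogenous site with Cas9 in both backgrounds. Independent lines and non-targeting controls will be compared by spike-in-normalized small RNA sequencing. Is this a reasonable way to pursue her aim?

A real trigger destroys the very complex she wants to capture, so its chimeras could be scarce in normal cells. Her Dora knockout addresses this by allowing Ago1 to remain bound to the miRNA and trigger. Requiring the guide to accumulate without its passenger also separates stabilization from increased transcription or processing. Some miRNA may load into Ago2 and escape the pull-down, but Ago1 holds the pool relevant to this pathway.

Further losses will occur during crosslinking, ligation and mapping. Some duplexes ligate poorly, and tailed or trimmed miRNAs can be harder to assign. Her pairing filter will also discard any triggers that work without extensive 3′ complementarity. These losses would undermine a complete catalogue or a claim that a miRNA has no trigger, but she needs only one success. Ranking by abundance could favour ordinary sites on highly expressed transcripts. However, she is choosing among reproducible, extensively paired sites for Dora-sensitive miRNAs, and an effective trigger must engage an appreciable amount of its miRNA. Three candidates per miRNA is a sensible shortlist, even if some prove to be known already.

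The remaining danger is mistaking binding for degradation, which the endogenous deletions test directly. Removing a true trigger should raise the guide in control cells, leave the passenger unchanged and produce no further rise without Dora. An effect on miRNA production should instead move both strands or appear in both backgrounds. Independent lines and non-targeting controls address clonal variation, while spike-ins guard against shifts in library composition. Redundant triggers or incomplete editing of the extra chromosome copies in S2 cells could hide an effect, but are unlikely to create that specific positive pattern.

I think this is a reasonable approach, and she should go ahead as planned. There is a real risk of finding nothing new, as in any screen, but I am fairly confident that a site passing these tests would be a genuine trigger.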